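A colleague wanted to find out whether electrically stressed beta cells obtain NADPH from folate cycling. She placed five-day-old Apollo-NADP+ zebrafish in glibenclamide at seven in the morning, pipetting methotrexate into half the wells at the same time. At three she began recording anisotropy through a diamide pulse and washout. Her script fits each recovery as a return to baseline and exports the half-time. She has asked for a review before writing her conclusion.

This design could miss a real contribution. Hours of methotrexate may also block NAD kinase, so the additional NADP+ that folate cycling would reduce never appears, although that explanation remains unproven. She should repeat the full eight-hour stress, withholding 50 µM methotrexate until an hour before each fish is imaged. Shortening both treatments risks losing the adaptation. Her script also needs a free plateau, because late methotrexate leaves recovery incomplete without detectably slowing it. She should compare final minus baseline anisotropy against vehicle, and measure half-time against each fish's own recovery.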